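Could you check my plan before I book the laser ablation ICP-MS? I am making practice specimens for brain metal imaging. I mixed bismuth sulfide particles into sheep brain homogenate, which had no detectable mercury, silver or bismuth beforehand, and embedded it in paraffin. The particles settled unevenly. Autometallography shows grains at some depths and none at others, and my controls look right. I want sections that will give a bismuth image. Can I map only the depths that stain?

Yes, go ahead. Negative stains mislead when tissue holds metal in forms that the developer misses but ablation measures, as can happen in human brain after unknown exposures. Your only source is the bismuth sulfide you added, which the stain detects more sensitively than ablation does. Grain-free depths should therefore map blank, and you can skip them. Keep a known positive in each run, take undeveloped sections next to the stained ones, and map bismuth-209 against a blank. Start with the heaviest staining, since faint deposits may fall below the instrument's limit.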